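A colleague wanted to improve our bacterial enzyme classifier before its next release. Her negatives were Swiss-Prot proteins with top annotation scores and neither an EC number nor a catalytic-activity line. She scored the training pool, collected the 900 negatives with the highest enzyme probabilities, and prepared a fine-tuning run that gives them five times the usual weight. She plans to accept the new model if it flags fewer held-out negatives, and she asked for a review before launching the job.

The run should wait until the negatives have been audited. An annotation score reflects how much is written about a protein, and two empty fields do not establish that it cannot catalyze a reaction. Selecting the highest-scoring negatives will tend to concentrate any hidden enzymes. Extra weight would then teach the model to reject them, and the acceptance test would reward that damage because the held-out labels have the same flaw.

1. Gather names, families, EC numbers, reactions, catalytic Gene Ontology terms, qualifiers and cautions from the newest release. Cover all negatives, including those never flagged. Where possible, recover obsolete entries through exact sequence matches to archived records.
2. Hide the predictions and apply rules in a fixed order. Check for inhibitors, pseudoenzymes and noncatalytic subunits first, so that a protease inhibitor is not mistaken for a protease.
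3. Assign "enzyme" for an explicit EC, reaction or catalytic ontology annotation, and "likely enzyme" for name, family or tentative evidence. Reserve "nonenzyme" for a recognized noncatalytic role without catalytic evidence. Mark insufficient or conflicting records "uncertain."
4. Read a sample of each grade and correct the rules where they misfire.
5. Restore the predictions. For each held-out grade, report the count, mean probability and fraction flagged. Calls enriched in the two enzyme grades point to label errors, while calls on supported nonenzymes are probably model errors.
6. Report the overall rate as positive calls among proteins lacking enzyme annotation. Add the rate for supported nonenzymes, both alone and pooled with uncertain entries, since the supported cases may be easier.

She should then give extra weight only to training examples graded as nonenzymes, and judge the new model on the audited rates alongside recall. The grades remain provisional, because family and ontology assignments often come from homology and can repeat the classifier's mistakes.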